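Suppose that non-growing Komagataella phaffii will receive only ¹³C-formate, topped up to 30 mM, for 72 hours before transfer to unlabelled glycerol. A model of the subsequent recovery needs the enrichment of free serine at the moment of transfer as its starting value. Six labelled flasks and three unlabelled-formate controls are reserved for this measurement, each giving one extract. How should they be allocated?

Harvesting everything at the end means reading a constantly renewed pool once, after a long wait. That misleads when the last value is taken to represent an earlier response, which turnover may have erased. Such a loss is likely here. On formate alone, label in most free metabolites declines by 72 hours, probably as starving cells draw on unlabelled biomass, so a test for assimilation belongs at about 24 hours.

The model, however, asks how much label is present at transfer. If serine has lost most of its ¹³C by then, that low figure is the correct starting value, whatever the earlier peak.

Harvest all nine flasks at 72 hours. Report the drop in serine's M+0 fraction relative to the controls, and use the replicate scatter to estimate its uncertainty.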